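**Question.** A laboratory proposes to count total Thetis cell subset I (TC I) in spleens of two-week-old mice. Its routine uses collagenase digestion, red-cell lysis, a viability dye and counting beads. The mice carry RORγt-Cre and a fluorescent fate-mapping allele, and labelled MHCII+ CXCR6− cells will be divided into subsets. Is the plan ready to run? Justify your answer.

**Model answer.** The plan applies an all-or-nothing condition before examining any other evidence of identity. If some genuine cases cannot meet it, they are lost, while the survivors make the condition look universal. This happens in genome gap filling, where requiring complete overlaps excludes valid fragments merely because their tips derive from another copy of a repeat.

The condition here is enough past RORγt expression to trigger labelling. Although a permanent label sounds inclusive, TC I are unusually weak expressers. In mesenteric nodes at this age, 40–50% lack direct reporter signal, and most of those also escape fate mapping. Spleen may behave similarly, in which case the laboratory would report only part of the population as its total.

The plan therefore needs a revised gate and a pilot. Select live, single CD45+ cells that are lineage-negative, CXCR6−, MHCII-high and NCAM1+, whether labelled or not. Because this gate needs validating in spleen, sort and sequence its unlabelled fraction. If those cells are TC I, count the whole gate, reporting the total and both fractions for each mouse.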